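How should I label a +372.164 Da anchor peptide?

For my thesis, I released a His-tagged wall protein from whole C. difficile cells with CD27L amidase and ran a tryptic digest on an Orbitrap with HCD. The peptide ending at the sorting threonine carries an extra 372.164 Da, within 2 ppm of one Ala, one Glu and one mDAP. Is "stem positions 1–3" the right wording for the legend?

It is more likely positions 2–4, with D-Glu first and D-Ala last. Stems released from whole cells by CD27L can lack L-Ala despite its amidase annotation. Both candidates have the same formula, so 2 ppm settles nothing.

Check your HCD spectra. Loss of Glu (129.043 Da) with Ala retained puts Glu first, and loss of 89.048 Da puts Ala last. Positions 1–3 should instead lose 71.037 and 200.080 Da. Require several consistent ions that the protein's own residues cannot explain. Until then, write "positions 2–4, order provisional."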